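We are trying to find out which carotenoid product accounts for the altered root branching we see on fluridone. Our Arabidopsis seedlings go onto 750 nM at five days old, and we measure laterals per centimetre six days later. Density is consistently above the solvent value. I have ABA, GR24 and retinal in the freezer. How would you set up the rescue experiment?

You have two branching changes to rescue, so give each its own readout. Fluridone raises the lateral count on root formed before transfer, seemingly through transient auxin accumulation, and lowers it on later growth. A supplement could reduce your density just by lengthening roots. Totals can mask both changes, while scoring new root alone overlooks the first.

1. Prepare solvent and fluridone plates, each with and without each supplement. Use retinal at about 20 µM.
2. Mark the tips as you transfer, and take pictures every day.
3. At three to four days, record emerged laterals and length on each side of the mark, against the same region in controls. Full branching rescue means the upper count falls and the lower count recovers.
4. Assess elongation by day two, since retinal's benefit fades by about day three. Confirm these times under your conditions.

Expect retinal to reverse both branching changes, and do not expect ABA or GR24 to restore elongation. Rescue would not prove that fluridone depletes retinal. That remains unestablished and would need direct measurement.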